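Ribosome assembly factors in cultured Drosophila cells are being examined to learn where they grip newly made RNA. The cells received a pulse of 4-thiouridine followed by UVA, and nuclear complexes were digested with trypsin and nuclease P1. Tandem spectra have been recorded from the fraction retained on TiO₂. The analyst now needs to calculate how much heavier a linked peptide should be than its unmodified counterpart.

The usual calculation assigns one phosphate to each nucleotide because P1 leaves 5′-monophosphates, but it wrongly assumes that only ideal digestion products reach the detector.

Begin with 4-thio-UMP at 340.0130 Da. Crosslinking removes H₂S, giving 340.0130 − 33.9877 = 306.0253 Da. Now suppose that P1 leaves a neighbouring nucleotide attached, and that this later breaks off while leaving the bridging phosphate behind. The shift becomes 306.0253 + 79.9663 = 385.9916 Da.

That route is conjectural, but the product can outnumber every other adduct. Search both shifts as cleavable modifications on all residues, allowing at least two missed cleavages. Intact dinucleotides are too heavy to stand in for it.

The same sum results if the added HPO₃ sits on the peptide. Omit protein phosphorylation from the search, then seek several fragments with unphosphorylated serine, threonine and tyrosine. Nucleotide-bound phosphate should also withstand a lambda phosphatase treatment that demonstrably depletes ordinary phosphopeptides.

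Evidence from yeast may not predict the proportions in flies, so count each form.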